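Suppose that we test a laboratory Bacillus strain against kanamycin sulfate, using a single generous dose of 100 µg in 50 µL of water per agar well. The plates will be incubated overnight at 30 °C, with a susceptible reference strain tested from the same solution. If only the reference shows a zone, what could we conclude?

A spoiled stock would be excluded by the reference zone. The design does resemble a risky one, in which a lone high dose is trusted to speak for lower ones. With greasy or clumping substances, response can fall as loading rises. A hydrophobic peptide can even inhibit at one dose and leave no zone at tenfold more, for reasons still unknown.

That warning depends on a poorly soluble or self-associating material. Kanamycin sulfate is highly polar, and at 2 mg/mL it is fully dissolved, far below its limit in water. Its zones widen with dose in the ordinary way.

Read the plate conventionally, therefore. Report the strain as resistant relative to the reference under these conditions. No lower doses are needed.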